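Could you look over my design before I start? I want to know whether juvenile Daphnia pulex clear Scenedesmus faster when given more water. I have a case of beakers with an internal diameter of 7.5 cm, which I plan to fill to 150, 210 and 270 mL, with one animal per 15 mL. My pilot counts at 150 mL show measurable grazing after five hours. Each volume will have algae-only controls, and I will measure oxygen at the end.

Clearance depends on the shape of the water as well as on the animals and their food. A higher ratio of depth to diameter slows swimming and lowers grazing, even when oxygen and controls are unchanged. Your fills raise that ratio from about 0.45 to 0.8, so a shape effect could pass for a volume effect. Widening instead would probably push the result the opposite way.

1. Keep your pilot's ratio, r = 0.45, choosing diameters from D = (4V/(πr))^(1/3). Your three volumes need diameters of 7.5, 8.4 and 9.1 cm, with depths near 3.4, 3.8 and 4.1 cm.
2. If possible, repeat the series at r = 0.8 and test the interaction between volume and ratio. Proportional scaling still changes depth and has not been directly validated.
3. Use about six grazed vessels and six controls per geometry, matching body size, stocking density, food and intermittent mixing.
4. Confirm that oxygen and control counts agree across shapes.
5. Calculate clearance as volume × ln(final control density/final grazed density), divided by animal number and hours.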